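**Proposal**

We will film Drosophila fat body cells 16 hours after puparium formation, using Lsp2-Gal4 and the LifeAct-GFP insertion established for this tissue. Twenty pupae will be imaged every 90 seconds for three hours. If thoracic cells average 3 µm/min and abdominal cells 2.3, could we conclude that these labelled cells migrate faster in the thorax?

**Review**

Every animal receives something that could act on the process being recorded, and such aids can displace a baseline unnoticed. Urethane anaesthesia, for instance, slows the spontaneous rhythm of degenerating mouse retina by an unknown route.

For that to undermine these speeds, the label would have to disturb movement appreciably. In this tissue Utrophin-GFP does, as does GMA-GFP despite its sound-looking images and history of use. You, however, have LifeAct-GFP with the very driver, stage and cell type in which it has no significant effect on speed. That does not prove it inert, but it is the recommended choice, and your claim concerns labelled cells.

Proceed as written. Average each region's speeds within each pupa, and draw your conclusion if the confidence interval for the difference excludes zero.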